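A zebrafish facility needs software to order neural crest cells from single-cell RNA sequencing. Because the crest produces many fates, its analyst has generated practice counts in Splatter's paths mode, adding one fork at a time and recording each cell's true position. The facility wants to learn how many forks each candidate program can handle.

Compare programs only on trees whose branches stay apart. Splatter builds each waypoint by applying random expression changes to its parent, with nothing steering it away from existing segments. With b forks there are 2b + 1 segments and 2b(b − 1) non-adjacent pairs, so opportunities for accidental contact outgrow the tree. Contacts mislead some programs more than others, which confounds apparent fork limits with tolerance of overlap. Therefore, estimate contact as the share of nearest-neighbour edges joining non-adjacent branches, keep tree sizes where it is small, and confirm the ranking with another simulator, checked likewise.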